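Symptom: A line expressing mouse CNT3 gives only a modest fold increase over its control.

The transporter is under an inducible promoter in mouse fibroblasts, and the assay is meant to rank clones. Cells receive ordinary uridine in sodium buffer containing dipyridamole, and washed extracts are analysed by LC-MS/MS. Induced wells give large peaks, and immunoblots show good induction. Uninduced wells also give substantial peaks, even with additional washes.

First, rerun one clone with no inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR) and with 5 µM dipyridamole. Include induced cells, uninduced cells and substrate-free blanks for every condition. Divide the induced rate by the uninduced rate, both per milligram of protein, and adopt the condition with the widest ratio. NBMPR is the likeliest choice for uridine, and leaving out the inhibitor is often nearly as good.

Adding more dipyridamole is tempting, but fuller blockade of equilibrative transporters can lift the control proportionally more than the induced signal. The condition with the biggest peaks can therefore have about half the fold window.

Next, inspect the blanks. The instrument cannot distinguish supplied uridine from uridine the cells made, so a blank that rises with inhibitor suggests retention of their own pool. Keep blanks as a diagnostic only. They can make up half the control signal, and subtracting them destabilises the ratio.

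Trapping is an unproven explanation, and mouse cells may differ from human ones, so trust your measured ratios. Reassess whenever the substrate changes, because gemcitabine need not suffer this penalty.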